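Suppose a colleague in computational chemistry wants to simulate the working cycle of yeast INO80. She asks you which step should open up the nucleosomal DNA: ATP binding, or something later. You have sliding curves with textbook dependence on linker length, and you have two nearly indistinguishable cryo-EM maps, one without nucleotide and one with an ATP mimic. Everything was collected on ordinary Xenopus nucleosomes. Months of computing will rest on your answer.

Most of us would compare the maps and answer "something later," which would build a substrate artifact into her model. Frog histones hide this enzyme's response to nucleotide and slow it dozens of times over, even while linker sensing looks perfect.

Give the enzyme its own H2A, H2B and H3. You may leave H4 as frog. Compare sliding on identical DNA, then solve both structures again. Expect the mimic now to close the ATPase lobes and peel away more DNA. Send her those structures and rates, and remind her that a mimic only approximates ATP.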